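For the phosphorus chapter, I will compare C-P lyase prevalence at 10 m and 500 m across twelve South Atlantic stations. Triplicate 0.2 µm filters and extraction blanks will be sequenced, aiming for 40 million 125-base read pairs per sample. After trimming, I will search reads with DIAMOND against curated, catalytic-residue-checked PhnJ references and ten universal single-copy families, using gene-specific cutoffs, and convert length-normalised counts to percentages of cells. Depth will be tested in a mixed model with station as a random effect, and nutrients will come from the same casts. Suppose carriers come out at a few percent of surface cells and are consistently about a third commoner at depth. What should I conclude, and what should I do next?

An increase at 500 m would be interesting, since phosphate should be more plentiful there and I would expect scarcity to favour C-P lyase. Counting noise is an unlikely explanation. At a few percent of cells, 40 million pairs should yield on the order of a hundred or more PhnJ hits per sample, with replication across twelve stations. What else would have to be true if those hits came from cells carrying the pathway? C-P lyase needs several subunits, so genes such as phnI and phnM should be about equally common, in the same organisms. My design never tests that. Checking catalytic residues validates the references, but a read encoding about 41 amino acids might still come from another protein. With carriers this rare, a small background that changes with the community could distort both the percentage and the trend at every station. I cannot tell from one gene whether it has.

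For now I will conclude only that PhnJ-like reads are relatively commoner at depth. Next I will count phnI and phnM in the same libraries, allow for length and copy number, and compare abundance, best-hit taxonomy and depth trend. I will claim enrichment only if all three genes agree. Otherwise I will report every estimate, provisionally favour the lower ones with plausible taxonomy, and leave the trend unresolved.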